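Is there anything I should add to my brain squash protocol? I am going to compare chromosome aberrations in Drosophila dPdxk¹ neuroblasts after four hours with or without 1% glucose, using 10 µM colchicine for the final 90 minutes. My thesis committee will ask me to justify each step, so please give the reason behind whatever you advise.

A quick comparison would wrongly assume equal arrest. With glucose, about two fifths of this mutant's mitotic cells keep spindles despite colchicine. This depends partly on pyridoxal phosphate shortage, but the mechanism is unknown. Stabler microtubules and reduced colchicine uptake are only possibilities.

Reserve pyridoxal phosphate for rescue controls, since it improves arrest but suppresses the breakage you are measuring. Stain parallel brains from every group for tubulin. If spindles survive, give all groups 1.7 mM tyrosine throughout, which roughly halves resistance, and confirm against brains without it that breakage stays similar.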